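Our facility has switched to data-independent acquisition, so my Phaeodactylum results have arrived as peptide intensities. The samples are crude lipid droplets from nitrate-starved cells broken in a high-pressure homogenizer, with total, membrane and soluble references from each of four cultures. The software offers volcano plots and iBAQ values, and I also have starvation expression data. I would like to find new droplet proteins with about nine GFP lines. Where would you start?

Rank candidates by their share of the droplet fraction, using each protein's iBAQ divided by the sample's summed iBAQ, averaged over cultures. Skip further length correction, since iBAQ already adjusts for the number of theoretical peptides.

Volcano plots reward enrichment, but a new instrument does not clean up your fractions. A true coat protein can still be no richer in droplets than in any reference. If your marker is abundant and staining reveals intact droplets, carry on, and base no cutoff on its fold change.

Among proteins with two or more peptides and signal in all four droplet samples, pass the upper tenth automatically. Add any showing exclusive detection, greater than tenfold enrichment over one reference, greater than fivefold induction or lipid-related homology. Remove plain contaminants and clone mostly the leaders, including a few without enrichment. Let enrichment over all references break ties, but never let expression or anchor predictions outrank abundance.

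I am extrapolating from modest spectral count evidence, so check your first lines against a neutral lipid dye before making the rest.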